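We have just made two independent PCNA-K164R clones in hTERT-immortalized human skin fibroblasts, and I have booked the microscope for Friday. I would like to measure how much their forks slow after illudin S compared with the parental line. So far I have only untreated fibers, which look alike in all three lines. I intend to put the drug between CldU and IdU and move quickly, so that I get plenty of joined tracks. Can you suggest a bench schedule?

Give up the joined tracks and put a three-hour pause after the drug. Illudin S goes on affecting replication well after you wash it away, most likely because lesions form only once cells have reduced it. Moving quickly could leave both clones looking almost parental.

Allow extra minutes for washes around these times.

- At 9:00, add 25 µM CldU to obtain the undamaged baseline.
- At 9:30, wash and add 50 ng/ml illudin S or vehicle to each line.
- At 10:30, wash and return every dish to drug-free, label-free medium.
- At 13:30, add 250 µM IdU.
- At 14:00, rinse with cold PBS and harvest.

On Friday, measure each color independently, since after four unlabeled hours neighboring tracks need not share a fork. Plot both distributions and report median IdU divided by median CldU. Vehicle values should sit close to one. Treated parental cells may do so too, while tolerance-deficient cells should drop. A dish depleted of polymerase κ will independently show whether the drug worked.

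The pause is a practical choice with little testing behind it, so check it against zero and one hour in your background. Avoid stretching it to six, when collapse may complicate the reading.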